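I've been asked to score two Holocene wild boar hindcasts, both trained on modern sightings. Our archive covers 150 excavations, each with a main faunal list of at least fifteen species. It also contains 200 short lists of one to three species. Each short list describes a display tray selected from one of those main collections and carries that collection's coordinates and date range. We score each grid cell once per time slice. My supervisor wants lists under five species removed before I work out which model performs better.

Remove the short lists and score the models as usual. I can recommend that because the removal leaves every tested cell and time slice in place.

I would hesitate if the short lists were separate localities. When poor sites lie mainly in predicted-unsuitable areas, deleting them takes away easy true negatives and missed presences. Specificity and AUC can then go down while sensitivity goes up, and I would want to see whether the model ranking survived a series of cutoffs.

These trays, however, are subsets of collections I am keeping. Any boar on a tray is already on the main list, at the same place and age. Since each cell counts once per slice, the trays add neither a test location nor a presence. All the main lists would also pass any minimum up to ten, so stepping through cutoffs would tell me nothing.

That leaves a routine job.

1. I'll choose each model's threshold from the modern data.

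2. I'll put each main list into all slices its dates overlap, marking a cell present if any list there includes boar. I'll note the presence and absence totals and prevalence.

3. I'll count hits (H), false alarms (F), misses (M) and correct absences (C). Sensitivity is H/(H+M), specificity is C/(C+F), and the true skill statistic is their total less one. Precision is H/(H+F), Sørensen is 2H/(2H+F+M), and F2 is 5H/(5H+F+4M).

4. I'll base my preference mostly on sensitivity, F2 and Sørensen, because a large excavation can still fail to turn up boar that lived nearby.

5. Before naming a winner, I'll look for overprediction using modern performance, fossil AUC and true skill statistic, and a baseline that puts boar in every cell.

In the report, I'll describe the removed lists as duplicates of material already included.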